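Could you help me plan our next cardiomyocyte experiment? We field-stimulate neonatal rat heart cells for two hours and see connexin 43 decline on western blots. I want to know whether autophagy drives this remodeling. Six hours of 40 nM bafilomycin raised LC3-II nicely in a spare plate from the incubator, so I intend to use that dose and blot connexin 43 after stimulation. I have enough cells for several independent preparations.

An LC3-II band reflects a balance between autophagosome formation and degradation, and bafilomycin strengthens it by stopping lysosomal acidification. Electrical stimulation can remove most of that gain even with the drug present. Your spare plate therefore cannot establish a block in stimulated cells, and you could wrongly dismiss autophagy. Support for this effect is narrow and comes from neural cells, so test it in yours.

1. Split each preparation into sham with vehicle (A), sham with bafilomycin (B), stimulation with vehicle (C), and stimulation with bafilomycin (D). If you overexpress anything, use those cells and add empty-vector controls, since expression can alter the response.

2. Treat for six uninterrupted hours, stimulating during the final two.

3. Have lysis buffer ready and collect every dish when the current stops. A delay could let LC3-II return and conceal the problem.

4. Blot LC3-II and connexin 43, normalizing to a loading control. Include p62 only as support, because its shift is easier to miss.

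5. Verify that LC3-II in B exceeds A, compare D with B, and calculate (D − C)/(B − A) for each preparation. A value well below one, beyond the variation between preparations, leaves the block unverified.

6. If LC3-II drops, consider resumed degradation, reduced autophagosome formation, inactivated drug and injured cells. Measure viability, and assess lysosomal acidity with a pH-sensitive probe. Also stimulate drug-containing medium without cells, then see whether it still raises LC3-II in fresh cultures.

7. If needed, adjust the dose, or try lysosomal protease inhibitors or ATG7 depletion, verifying each during stimulation. These follow-ups are reasoned suggestions and remain untested.

If the block holds, read the experiment normally: rescue of connexin 43 supports lysosomal clearance, while continued loss argues against it. If the block is unverified, continued loss neither excludes nor proves autophagy.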